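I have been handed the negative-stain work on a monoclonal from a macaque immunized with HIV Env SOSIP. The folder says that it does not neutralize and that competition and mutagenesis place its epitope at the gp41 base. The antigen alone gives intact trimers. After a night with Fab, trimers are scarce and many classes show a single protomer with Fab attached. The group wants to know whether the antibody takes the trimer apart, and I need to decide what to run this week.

My first reading is that the Fab causes disassembly. Is there any reason to distrust that? There would be with a V2 apex antibody that left closed trimers bare and neutralized better without N156. Such an antibody may simply need an occluded-open trimer, and an N156Q construct can reveal intact complexes. But this epitope is at the gp41 base, at the opposite end of the molecule and already exposed on soluble trimers. Apex closure is not hiding it, so I have no reason to remove the glycan. Some base antibodies do disassemble SOSIP trimers, and an ordinary time course will test that.

1. I will repurify the trimer by size exclusion and check it by EM, so that I know how many free protomers it starts with.

2. I will split the stock three ways, adding excess test Fab, the same amount of an irrelevant Fab, or buffer. Env concentration and temperature will match throughout.

3. I will make grids immediately, after one hour, after four hours and the next morning, using identical dilution and staining. The early samples offer my best chance of catching Fab on an intact trimer.

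4. I will pick particles without a trimer template, so that small species are retained, and count bare trimers, bound trimers and protomers. These counts will be approximate, and I must remember that each lost trimer yields three protomers.

5. I will run the overnight mixtures over size exclusion to check that the change also happens in solution, away from the grid and stain.

6. I will repeat the experiment with an independent trimer preparation.

If trimers decline and bound protomers accumulate only with the test Fab, I will report Fab-induced disassembly of this soluble construct. If the controls decay just as quickly, I will investigate the antigen's stability. Neither result would establish what happens to membrane-anchored Env.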